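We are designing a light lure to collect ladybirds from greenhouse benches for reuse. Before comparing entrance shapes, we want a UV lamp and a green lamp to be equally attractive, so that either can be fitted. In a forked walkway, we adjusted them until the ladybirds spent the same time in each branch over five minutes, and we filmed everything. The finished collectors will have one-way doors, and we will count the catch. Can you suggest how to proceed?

Recalibrate on first entry, because a one-way door makes the first choice final. Your walkway measured a mixture of going in and staying in.

Roughly, and neglecting moves between branches, time equals the share of insects entering multiplied by their average stay. If one lamp holds them twice as long, times balance when it receives just a third of the entries. Your adjustment would have dimmed that lamp until it became the poorer lure.

1. Define the outcome as the first crossing of the line where the door will sit, within the period you will use for collection.
2. Rescore your films for that outcome. Plot the share of ladybirds in each branch at every second as well. If one lamp leads early and is overtaken, the equal totals hide opposing biases.
3. Run each lamp alone, without doors, and note what proportion of entrants come back out. The lamp with fewer departures is the one likely to lose first entries at your current settings.
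4. Test the pair over a wide series of intensity ratios. Fit the proportion entering UV first against log ratio and read off 0.5. For comparison, fit (tUV − tG)/(tUV + tG), using time in each branch, and locate its zero.
5. Check the entry setting with new ladybirds. Decide the tolerance beforehand, for example a confidence interval wholly between 0.4 and 0.6, and plot the time course again.
6. If the two balance points differ, a compromise will probably satisfy neither. Keep the entry setting and compare entrance shapes against the measured catch with a standard entrance, or change colours. Give all groups the same prior light exposure, which can itself alter preference.

This reasoning comes from walking honey bees, where UV holds animals longer. Even there, the explanation is unproven and matching on entry is untested. Steps 2, 3 and 5 will show whether it applies to ladybirds.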